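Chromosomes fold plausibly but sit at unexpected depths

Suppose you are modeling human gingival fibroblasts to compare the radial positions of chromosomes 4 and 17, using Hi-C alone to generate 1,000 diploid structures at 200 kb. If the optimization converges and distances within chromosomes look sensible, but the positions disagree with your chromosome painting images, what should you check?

Most contacts between chromosomes are rare, yet together they constrain where a model places each chromosome. With simulated fibroblast input at these settings, omitting interchromosomal probabilities below 0.008 distorts radial positions, while including them down to 0.002 recovers the reference. Convergence says nothing about restraints that were left out.

Check: Look up the final interchromosomal cutoff. A value near 1% is a possible cause of the mismatch.

Action: Leave the intrachromosomal setting alone. Extend the interchromosomal schedule through progressively lower probabilities to about 0.002, optimizing fully at each stage. Retain contacts even when they are expected in only two structures.

Verification: Improvement is not assured on experimental Hi-C, whose faintest contacts are the most affected by noise. Score otherwise identical 0.008 and 0.002 populations against the painting images, without fitting those images.

Final build: Add lamin DamID if you have it, because it greatly improves the relatively weak lamina predictions that experimental Hi-C gives in flat fibroblast nuclei. Compare chromosomes 4 and 17 at the cutoff that scored better.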